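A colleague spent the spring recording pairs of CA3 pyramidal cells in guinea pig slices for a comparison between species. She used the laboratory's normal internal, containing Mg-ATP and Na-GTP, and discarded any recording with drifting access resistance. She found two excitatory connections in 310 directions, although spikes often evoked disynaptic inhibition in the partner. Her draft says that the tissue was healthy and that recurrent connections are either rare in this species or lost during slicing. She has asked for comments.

The draft overlooks a third explanation, which is that patching hid the connections. ATP and GTP escaping from an approaching pipette may suppress excitatory transmission before the first sweep. Her access criterion cannot detect that, and disynaptic inhibition can survive it. In rat CA3 the loss can be severalfold. Support for this is narrow, the spill mechanism is unproven, and it may not hold in guinea pigs, so she should test it without rescaling her count.

The essential addition is a series with both nucleotides omitted, interleaved with fresh standard recordings in separate slices. Age, temperature, subregion and cell spacing must match. Telling 1% from 4% needs roughly 500 directions in each group. She should use little pressure, avoid repeated approaches and track rundown in the nucleotide-free cells.

For each group she should divide connections by directions tested, then take the ratio between groups, obtaining intervals that treat animals as clusters. A clear increase without nucleotides would implicate the solution. A tight interval around one would argue against it.

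To assess slicing damage, she should fill and reconstruct the pairs. If axons often contact the dendrites of unresponsive partners, cutting is a poor explanation, though a contact does not prove a synapse.

Voltage imaging would provide an independent check, if feasible. She would record a sparsely expressed, soma-targeted indicator at 1 kHz at room temperature, keeping sources and targets with at least ten spontaneous spikes. Each target's signal is averaged around source spikes and scaled to its own spike height. Genuine responses begin within about 2 ms, rise fast, decay slowly, vanish with AMPA receptor blockade and are absent from unconnected neighbours. Noisy directions and those with cross-talk, common within 50 µm, leave both counts. Weak inputs will escape detection.

For now, she should report a detection rate, name the solution and withdraw both explanations.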